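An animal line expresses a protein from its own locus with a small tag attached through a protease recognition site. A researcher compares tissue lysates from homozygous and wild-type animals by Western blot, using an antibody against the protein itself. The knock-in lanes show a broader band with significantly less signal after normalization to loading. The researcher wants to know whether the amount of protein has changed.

Which step matters most? Cleave off the tag before comparing. Incubate nondenatured lysates from both genotypes with and without protease, confirm complete cleavage, and blot them together.

Why is the original comparison insufficient? A small tag can smear the band and make normal abundance look significantly reduced. Evidence on how widely this happens is scant, so each protein needs testing.

How is abundance judged? Divide mean cleaved knock-in signal by mean protease-treated wild-type signal, which should match its mock control. Recovery to about one indicates a detection artifact, while a remaining deficit is probably real.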